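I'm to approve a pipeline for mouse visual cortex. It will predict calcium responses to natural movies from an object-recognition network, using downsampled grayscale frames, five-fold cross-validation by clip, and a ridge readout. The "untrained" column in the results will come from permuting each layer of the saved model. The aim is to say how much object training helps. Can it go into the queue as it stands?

That column's label bothers me, because everything in the model behind it comes from training. Mixing up components that were tuned to each other can block a signal that would have got through before any tuning. The comparison then rewards training merely for not being blocked.

With speech networks and auditory neurons, permuted weights can lose information that fresh ones preserve, probably through saturation. Here the loss would be image information, and we'd overstate the value of object training. I don't know that a vision network behaves this way, especially with different activation functions and normalization, so I need a test.

Before queuing it, I'll add several seeds of the default-initialized architecture, making sure no saved weights or normalization statistics get loaded and that frames are prepared identically. I'll also run the same readout and lags on the input pixels. Early untrained layers should do roughly as well, or perhaps better, since pixels are a weak model of many visual neurons. If they're much worse, I'll look for dead or saturated units. Fresh minus permuted will tell me whether the original control mattered, and trained minus fresh goes in the report.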